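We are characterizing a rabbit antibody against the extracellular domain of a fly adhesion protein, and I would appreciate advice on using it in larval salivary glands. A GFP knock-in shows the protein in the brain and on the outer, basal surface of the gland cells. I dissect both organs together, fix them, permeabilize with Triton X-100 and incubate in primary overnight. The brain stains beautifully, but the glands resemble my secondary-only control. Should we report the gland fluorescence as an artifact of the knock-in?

First test whether the glands stain when they receive the antibody before fixation. Your brain signal shows only that it works in fixed brain. Basigin illustrates the danger: a rat antibody detects it in fixed larval neurons and neuromuscular junctions, yet reveals the epidermal protein when applied live. The reason is unknown. That is qualitative evidence from a single antibody, so yours needs its own comparison.

Divide the glands into four groups, crossing the two staining orders with Tween-20 or Triton X-100. Order is the main thing to test. The Basigin antibody reportedly needs Tween, but Tween by itself does not bring back the missing signal. Handle the live groups as follows.

1. Place freshly dissected glands in primary diluted in detergent-free saline, and leave them for 15 minutes at room temperature. Use 1:100 for the first attempt.
2. Remove unbound antibody with three 3-minute washes in PBS.
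3. Transfer them without delay to 4% paraformaldehyde, and agitate gently for 18 minutes at room temperature.
4. Wash, permeabilize and block in the assigned detergent. For Tween-20, 0.3% is a sensible initial value.
5. Add any counterstain you need to recognize cell boundaries.
6. Incubate with secondaries, wash and mount, keeping each group in its own detergent.

Carry no-primary glands through as well, hold the imaging settings constant, and titrate against the gland signal instead of the brain.

If live staining matches the knock-in, your original result was probably a false negative. Tags can misplace proteins and antibodies can cluster them on living cells, so seek confirmation from an independent tagged line or from loss of staining after gland-specific knockdown. If the glands remain blank, the question is still open. Live labeling cannot detect intracellular protein, and it requires the antibody to reach its epitope, which here means crossing the basement membrane.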